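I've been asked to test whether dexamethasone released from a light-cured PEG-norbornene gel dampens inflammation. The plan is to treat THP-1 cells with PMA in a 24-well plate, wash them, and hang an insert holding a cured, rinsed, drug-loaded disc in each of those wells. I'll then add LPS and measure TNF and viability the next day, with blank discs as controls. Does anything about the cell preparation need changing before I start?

The routine is to differentiate on plastic, and its weakness appears when the macrophages are then encapsulated in a photopolymerized PEG gel. They can survive poorly there, even under conditions that the same line tolerates as monocytes. Labs get different results on this, so if I were embedding cells I would check survival myself, and by default I'd cast monocytes and give them 200 nM PMA for 72 hours in the gel.

But where are my cells at each step? They attach to the bottom of a well and are assayed in that same well. The disc arrives already cured and sits above them. The suspected causes of the loss are injury during detachment and radicals from curing. I don't need to know which, if either, is responsible, because these cells are never lifted, exposed to the cure or encapsulated.

Differentiating inside a gel would only add work, including spare gels to confirm markers. I'll differentiate on plastic as planned, keeping the blank discs and the viability reading.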